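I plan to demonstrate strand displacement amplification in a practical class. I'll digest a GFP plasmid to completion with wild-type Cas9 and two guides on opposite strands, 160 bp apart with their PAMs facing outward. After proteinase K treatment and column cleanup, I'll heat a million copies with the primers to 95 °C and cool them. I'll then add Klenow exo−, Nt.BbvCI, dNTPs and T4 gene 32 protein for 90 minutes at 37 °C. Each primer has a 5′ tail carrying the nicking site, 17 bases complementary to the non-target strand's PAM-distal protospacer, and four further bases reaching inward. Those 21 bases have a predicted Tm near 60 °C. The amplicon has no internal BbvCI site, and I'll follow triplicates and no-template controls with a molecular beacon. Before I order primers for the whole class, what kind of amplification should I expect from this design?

Wild-type Cas9 cuts about three bases from each PAM, so with the PAMs facing outward, both leave with the backbone. My excised fragment keeps the 17 PAM-distal bases of each protospacer, and at each end the non-target strand finishes with a free 3′ hydroxyl. That is exactly where my primers bind, with their four extra bases pointing inward and their tails overhanging.

This matters because Nt.BbvCI needs a double-stranded site. Klenow can extend the primer across the fragment and also extend the fragment's own 3′ end across the tail, completing that site without bumper primers. With CCTCAGC in the tail, the nick falls in the primer strand, and extension from it displaces the downstream copy while restoring the site. Each released strand ends in the complement of the other primer, so it can bind that primer, copy its tail and become another nickable template. The products therefore feed back into the reaction, and there is no internal site to interrupt them.

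Could I lose the starting ends before this happens? Cas9 clings to its products, but proteinase K removes it, and 160 bp is large enough for an ordinary cleanup column. Staggered cutting or slight trimming could shorten the non-target strand, but a 21-base match melting near 60 °C can spare a few bases at 37 °C, and Klenow would fill them back in. After heating, a million copies are far too dilute for reannealing to compete with the primers. The backbone lacks the full priming sites, and the enzymes and gene 32 protein go in after cooling, so they escape the heat.

The primers themselves could form nickable dimers, which amplify readily at 37 °C and consume reagents. That may limit the final yield, but a million templates give the intended product a good head start. A beacon recognizing the interior should ignore dimers, and my no-template controls will reveal false signal or carryover.

I expect exponential amplification, seen as a lag, a steep rise and a plateau, probably within the 90 minutes, with controls flat or much later. I'm confident about the mechanism and less sure of the timing. I'll go ahead and order the primers as designed.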